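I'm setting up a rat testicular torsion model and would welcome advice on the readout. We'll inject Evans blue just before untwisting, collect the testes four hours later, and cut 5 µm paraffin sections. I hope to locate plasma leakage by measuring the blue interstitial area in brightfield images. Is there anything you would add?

Add a check that the dye is visible. In post-ischemic rat kidney, leaked Evans blue goes unseen in thin fixed brightfield sections despite a dark blue organ, and testis might behave similarly.

From a blue testis and its untwisted partner, compare neighboring sections prepared unstained, with albumin immunostaining, and without primary antibody. The partner establishes normal interstitial albumin. Rely on blue area only if it agrees with specific staining. Immunostaining works in kidney, though it hasn't been shown better on matched sections, so plan your map around it and retain the dye for gross leak.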